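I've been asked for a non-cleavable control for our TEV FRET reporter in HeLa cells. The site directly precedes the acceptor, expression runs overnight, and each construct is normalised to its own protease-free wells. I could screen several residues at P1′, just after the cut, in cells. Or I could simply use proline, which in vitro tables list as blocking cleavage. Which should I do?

The obvious worry is that a substitution shifts baseline FRET, but normalising each construct to itself covers that.

More interesting is that I'd be exporting a rule from its home conditions, where it may promise too much. Extrapolating from long polymer chains, for example, badly overestimates how well short ones clump coated beads.

Here the tables could overstate cutting. A neighbouring folded domain probably obstructs the protease, so even a glycine site can stay largely intact, and methionine, acceptable in a tube, can almost stop the reaction.

But that only hurts someone who needs cleavage. My site may well be obstructed, and obstruction can only help a control stay whole. A screen wouldn't change my choice. I'll order the proline version and run it beside the reporter as usual.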